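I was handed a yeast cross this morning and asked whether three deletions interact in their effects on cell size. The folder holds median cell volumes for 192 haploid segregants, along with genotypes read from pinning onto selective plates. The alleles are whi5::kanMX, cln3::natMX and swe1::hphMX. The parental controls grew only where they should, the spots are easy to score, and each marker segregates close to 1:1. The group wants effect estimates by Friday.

My first question is whether I can use the genotype columns as they stand. I would hesitate if a deletion were marked with dsdAMX. Selection on D-serine depends on nitrogen source and uptake, and its calls can be wrong even when the parents and ratios look fine. Such a locus would need molecular confirmation in every segregant, because misassigned strains dilute real interactions and can produce false ones.

Here the cassettes are kanMX, natMX and hphMX, which are read on G418, nourseothricin and hygromycin. All three are antibiotic selections, so no genotype rests on D-serine growth. With clear spots and well-behaved controls, I have no reason to retype the whole collection.

I will take the plate calls, sort the strains into their eight classes, and confirm that each is reasonably populated. Then I will code the alleles as −1 and +1 and regress log volume on the three loci and their products. After looking at the residuals, I will send the group the effects with confidence intervals.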